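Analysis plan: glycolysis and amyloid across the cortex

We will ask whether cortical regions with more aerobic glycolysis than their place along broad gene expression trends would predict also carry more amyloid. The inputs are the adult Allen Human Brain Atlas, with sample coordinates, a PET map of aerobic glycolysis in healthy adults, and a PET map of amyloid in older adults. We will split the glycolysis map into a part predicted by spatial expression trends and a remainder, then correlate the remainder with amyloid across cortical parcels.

The remainder is only as meaningful as the gradients used to define it. Any glycolysis pattern that weak gradients miss will end up in the residuals, where it could be mistaken for something unrelated to broad expression trends. The most consequential choice is therefore which samples are used to estimate those gradients.

We will use samples from the entire brain. Although both PET maps will be analyzed only in cortex, partial least squares (PLS) gradients in this atlas account for cortical aerobic glycolysis better when noncortical tissue contributes to the fit. Excluding that tissue beforehand would alter the gene weights and leave more of the glycolysis map unexplained.

1. Samples. We will retain cortex, subcortex, brainstem and cerebellum, with three spatial coordinates for each sample.
2. Model. We will fit a three-component PLS model that predicts the coordinates from gene expression. Neither PET map will enter this model.
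3. Scoring. Every sample will receive an expression score on each component.
4. Restriction. Noncortical samples will be set aside at this point, with the gene weights fixed.
5. Mapping. Cortical scores will be interpolated onto the surface. The scores and both PET maps will be averaged within one common set of parcels.
6. Decomposition. We will fit glycolysis = b0 + b1 × G1 + b2 × G2 + b3 × G3 + residual, where G1 to G3 are the parcel gradient scores, and record the variance explained.
7. Main outcome. We will correlate the parcel residuals with amyloid, assessing significance against null maps that preserve spatial autocorrelation.

The benefit of whole-brain fitting does not extend to every cortical map, and we do not assume that these gradients explain amyloid itself any better. Their job here is to model glycolysis, for which the benefit does hold. Residuals from the whole-brain gradients are accordingly specified as the input to the primary test.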